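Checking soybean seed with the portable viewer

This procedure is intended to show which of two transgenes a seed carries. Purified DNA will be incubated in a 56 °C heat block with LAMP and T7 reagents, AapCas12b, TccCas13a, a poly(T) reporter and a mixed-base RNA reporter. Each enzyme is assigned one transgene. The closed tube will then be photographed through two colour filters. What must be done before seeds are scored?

1. Photograph complete reactions containing each transgene alone, beside a blank. Activated AapCas12b can cut the RNA reporter, and labs disagree over whether this produces false colour.

2. If the Cas12b transgene gives both colours, omit Cas13a and repeat. A lasting RNA signal implicates Cas12b.

3. In that case, use HheCas13a with poly(U), which AapCas12b leaves alone. Getting enough one-pot signal from it is a bit of a bet, so confirm that it shows in the viewer.

4. Score seeds only when each transgene gives its own single colour.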